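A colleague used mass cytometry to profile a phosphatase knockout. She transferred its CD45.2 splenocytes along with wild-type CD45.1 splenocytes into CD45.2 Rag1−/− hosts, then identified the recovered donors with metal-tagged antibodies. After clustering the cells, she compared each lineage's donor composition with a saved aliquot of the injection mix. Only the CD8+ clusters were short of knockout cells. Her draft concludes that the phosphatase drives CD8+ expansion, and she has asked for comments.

A cluster's donor composition is produced by competition inside the mouse, so strain effects reach a mass cytometer just as they reach a flow cytometer. Here, congenic background alone can leave CD45.1 CD8+ cells two to ten times as abundant as their CD45.2 counterparts without disturbing CD4+ or B cells. Her pattern could therefore appear with the phosphatase intact.

The draft should call the CD8+ difference confounded and describe the other lineages as showing no detectable effect in this assay.

The bias is unexplained and has not been widely examined, so she should measure it directly. Each repeat needs additional recipients in which wild-type littermate cells replace the knockout cells, with competitors, hosts, sex, dose and harvest unchanged. She should pool clusters by lineage, then subtract log2 of the injected CD45.2/CD45.1 ratio from log2 of each animal's recovered ratio. The knockout average minus the littermate average estimates the phosphatase effect, and its confidence interval should account for experiment as a block.

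Claiming altered expansion would also require cell counts and division and death assays.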